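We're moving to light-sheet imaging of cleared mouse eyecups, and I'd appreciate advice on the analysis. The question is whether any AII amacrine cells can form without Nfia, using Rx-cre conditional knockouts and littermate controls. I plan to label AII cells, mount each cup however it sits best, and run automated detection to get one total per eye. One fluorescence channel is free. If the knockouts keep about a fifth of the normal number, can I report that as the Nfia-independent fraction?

Give the free channel to NFIA, and keep the nasal side identifiable in every volume. A total alone cannot support that interpretation.

When Rx-cre acts on floxed Nfia, large portions of nasal retina lose the protein altogether, but positive cells persist at low density elsewhere. The few AII cells in those partly depleted areas all still contain NFIA, most likely because recombination missed them. Your software would add them up as though they were mutant. The total is good evidence of a large loss, but it blends fully deleted tissue with tissue that still makes some protein.

I would proceed as follows.

1. Mark the nasal edge at collection, and cut a notch there that you can recognize after clearing. Record whether the eye is left or right.
2. Co-stain both genotypes for NFIA and the AII marker. Confirm that AII cells in controls show NFIA in your preparation.
3. Align the volumes by the notch, and score every detected AII cell for NFIA.
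4. For nasal, dorsal and ventral retina, calculate double-positive cells per unit retinal area in knockouts, divided by the corresponding littermate value. The nasal bias is a qualitative pattern from a single colony, and this tells you whether your animals share it.
5. If dorsal and ventral ratios are higher, a central dorsoventral slice, physical or virtual, will miss your most complete deletion. The first thing to try then is a separate nasal count against identically placed control regions, although it may not improve on the pooled result. Draw the boundaries from NFIA loss, with the AII channel hidden.
6. Describe any NFIA-negative survivors simply as lacking the protein. AII cells persist when the gene is deleted after they have formed, so these would not prove independent development either.

Report your total as overall AII loss, and state beside it how many of the remaining cells contain NFIA.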